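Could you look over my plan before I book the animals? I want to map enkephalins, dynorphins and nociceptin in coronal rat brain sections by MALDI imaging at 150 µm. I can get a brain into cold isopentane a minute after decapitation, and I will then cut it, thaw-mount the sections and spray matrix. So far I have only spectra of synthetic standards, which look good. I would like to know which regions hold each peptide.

Make one change: heat-stabilize each brain before freezing it. Even at your speed, peptidases work until the tissue freezes, and they probably restart during thaw-mounting. Heat inactivates them permanently. Expect roughly two to six times the signal for many intact peptides, along with nociceptin, which you may otherwise miss entirely.

Have a conductive heat stabilizer at 95 °C before decapitation. Put the whole, unfrozen brain in its holder, evacuate the holder, and start the structure-preserving program for fresh tissue within one minute of decapitation. Use the same delay for every rat. Let the cycle finish so that the core is heated, then freeze the brain and store it at −80 °C.

You will see slight flattening, drying and small voids, all tolerable at 150 µm. Root-mean-square normalization is sufficient for the peptide images.

The gain varies by peptide and region, so begin with a pilot against snap-frozen brains. In each region, divide the dynorphin A(2–8) intensity by that of dynorphin A(1–8). Heating should lower this ratio, with the parent rising and the fragment falling.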